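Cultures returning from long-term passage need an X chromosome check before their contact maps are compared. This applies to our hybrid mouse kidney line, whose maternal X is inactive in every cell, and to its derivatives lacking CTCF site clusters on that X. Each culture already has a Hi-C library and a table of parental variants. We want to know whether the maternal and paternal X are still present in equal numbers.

Hi-C reads come from ligations between nearby DNA ends, so their number reflects contact recovery as well as copy number. Ligations within a chromosome (cis) can overcount the inactive X.

1. Discard all cis pairs and pairs linking the two Xs, so that dosage rests on contacts with other chromosomes. This is the essential step.
2. Remove duplicates and require MAPQ of at least 30 on both mates, to count distinct, well-placed molecules.
3. Genotype each end separately, because its partner could come from either parent.
4. Compute (maternal X / paternal X) / (maternal autosomal sum / paternal autosomal sum) to cancel mapping bias. Omit outlying autosomes, which may be aneuploid.
5. Judge the distance from 1 against that library's normalized autosomal ratios. Do not substitute an all-pairs comparison with the unedited line, because derivatives can have stronger cis inflation.
6. Repeat with all pairs, cis pairs, and cis pairs spanning at least 20 kb. An excess confined to these suggests an artifact.
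7. Confirm important cultures by X-paint FISH, since detection of rare abnormal cells is untested.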